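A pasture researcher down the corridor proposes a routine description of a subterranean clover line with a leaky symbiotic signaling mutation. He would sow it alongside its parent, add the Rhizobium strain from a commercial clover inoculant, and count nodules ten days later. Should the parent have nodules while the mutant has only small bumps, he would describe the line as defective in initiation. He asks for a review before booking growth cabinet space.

Book enough space to test both lines with a second effective strain. That doubles the plants, but it shows whether the proposed description survives a change of bacterium.

The reason comes from Medicago truncatula, where the weak signaling mutant nsp2-3 has only nodule precursors at day 10 with Sinorhizobium meliloti 1021, while the wild type has young nodules. With S. medicae WSM419, the mutant shows no visible early lag, though its later nodules are short and mostly white. Wild-type timing looks alike with both. Clover need not follow Medicago, but if it does, a different inoculant could put this line in a different category while the parent looked perfectly normal.

He should choose a second strain known to fix nitrogen with his cultivar. Lacking one, he can grow the parent with candidate strains under low nitrogen and begin with whichever produces the heaviest dried shoots.

He should then inoculate five-day-old seedlings of each line with each strain separately, using cultures adjusted to an optical density of 0.1 at 600 nm. At days 4 and 10, he should note the developmental stage under a microscope and count both precursors and nodules. The quantity of interest is how far the mutant trails its parent with the same strain. If that distance changes between strains, both results belong in the report as a strain-dependent phenotype. Otherwise, he can state the early phenotype for the pair tested.

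Stopping at ten days is also too soon, because bumps that will become nodules look like bumps that never will. Following plants to day 18 or beyond separates these outcomes and reveals later abnormalities. Blaming the mutation itself will further require complementation, cosegregation or another allele.

My recommendation is to reserve the cabinet for four groups and about a month.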